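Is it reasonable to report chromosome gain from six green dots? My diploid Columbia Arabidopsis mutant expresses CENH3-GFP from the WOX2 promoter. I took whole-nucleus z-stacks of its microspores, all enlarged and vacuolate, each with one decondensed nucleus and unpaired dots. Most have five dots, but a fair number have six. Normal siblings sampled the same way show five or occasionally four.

Yes, report those as gains. A false centromere is a concern in meiocytes, tetrads and young microspores, whose green autofluorescent dot persists until the mid-uninucleate stage. Your enlarged, vacuolate cells are late uninucleate, so they have already lost it, and unpaired dots argue against mitotic doublets. The remaining errors lower counts, which explains the siblings' occasional fours. Give the six-dot fraction alongside both full distributions. Findings across labs are mixed, so check that the complete sibling tally tops out at five as you prepare the figure.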